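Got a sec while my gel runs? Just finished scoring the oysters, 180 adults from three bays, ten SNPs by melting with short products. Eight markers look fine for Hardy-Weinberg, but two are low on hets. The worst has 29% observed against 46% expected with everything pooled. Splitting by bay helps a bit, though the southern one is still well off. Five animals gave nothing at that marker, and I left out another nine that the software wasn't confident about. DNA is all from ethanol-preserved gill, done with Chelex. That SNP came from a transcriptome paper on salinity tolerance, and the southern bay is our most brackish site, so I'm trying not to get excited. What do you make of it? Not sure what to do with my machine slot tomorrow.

My bet is a null allele from a primer-site variant, which is very common in oysters. Carriers look homozygous, and your five blanks could be null homozygotes. They imply a null frequency around 0.17, enough to explain much of your deficit. Pooling bays adds a little, and the nine uncertain calls may be mostly hets, but even all nine would only lift you to about 33%. Look at their curves for a second, shallower het shape, since partial dropout pulls a het towards the homozygote of the better-matched allele. I wouldn't read selection into it yet.

For tomorrow's slot, I'd run these with known genotype controls:

- Run the five blanks and nine uncertain animals neat and at 1:10, alongside a good marker. Rescue by dilution suggests inhibition in the Chelex preps, while failure only at this locus suggests a null. Spin first to avoid carrying over beads.
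- If you have a gradient, include the blanks and a dozen southern homozygotes with annealing about 4 °C lower. New products with the right melt, or emerging het shoulders, support a mismatch.

Today, order outer primers to sequence the blanks, a few uncertain animals, a clear het and several southern homozygotes. Check the new primers and your current pair against the genome, since transcript-based designs can hit introns. In the reads, inspect the full length of both melt primer sites, as even a 5′ mismatch can sometimes skew a het. Then move any affected primer clear of the variant and retype everyone, treating the second marker likewise. If the deficit survives that, check for mixed stocks or a cryptic species in the south before pursuing salinity.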